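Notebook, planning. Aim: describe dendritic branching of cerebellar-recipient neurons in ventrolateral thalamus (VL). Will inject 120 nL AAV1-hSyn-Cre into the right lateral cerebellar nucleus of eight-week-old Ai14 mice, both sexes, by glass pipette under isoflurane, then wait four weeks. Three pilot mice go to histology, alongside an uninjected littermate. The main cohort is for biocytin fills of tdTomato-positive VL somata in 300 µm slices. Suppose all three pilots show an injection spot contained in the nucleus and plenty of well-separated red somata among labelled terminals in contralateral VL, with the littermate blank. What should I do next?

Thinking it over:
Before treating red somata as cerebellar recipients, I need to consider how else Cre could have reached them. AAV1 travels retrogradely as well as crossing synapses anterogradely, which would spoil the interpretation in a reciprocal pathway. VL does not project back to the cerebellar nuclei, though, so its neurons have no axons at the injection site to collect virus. Could virus have infected some other source of thalamic input? Even three contained spots can't exclude that, because fluid can track along white matter in every animal and very little Cre switches on Ai14. The tract leaving this nucleus is the superior cerebellar peduncle, which the parabrachial nucleus surrounds, so parabrachial neurons might be infected and label their own targets. If I were claiming a projection to nucleus reuniens or the amygdala, I would have to exclude that route first. VL, however, is an established target of the lateral nucleus with no appreciable parabrachial input, so such a leak would not account for my cells.

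The blank littermate also makes spontaneous recombination a poor explanation for plentiful somata within the contralateral terminal field, and their spacing suits single-cell fills. I will go ahead with the main cohort, using the same volume, coordinates and four-week wait, and fill red VL somata as planned. During reconstruction I will flag dendrites cut at a slice face.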